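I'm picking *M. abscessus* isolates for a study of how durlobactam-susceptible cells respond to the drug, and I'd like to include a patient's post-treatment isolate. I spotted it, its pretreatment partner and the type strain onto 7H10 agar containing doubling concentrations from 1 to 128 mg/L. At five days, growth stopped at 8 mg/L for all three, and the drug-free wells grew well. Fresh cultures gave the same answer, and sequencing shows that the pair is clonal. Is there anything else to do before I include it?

Go ahead and include the isolate, recording its susceptibility as unchanged. A steady durlobactam MIC is unreliable when it comes from broth, where resistance such as that caused by PonA1 loss may produce little or no shift. Your cells grew on agar, where that loss would be expected to raise the value more than sixteenfold. Your later-to-earlier ratio is one, well below the working threshold of four, and it held on repetition with the reference at its expected value. No further susceptibility test is needed. State the medium and reading day in your methods.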